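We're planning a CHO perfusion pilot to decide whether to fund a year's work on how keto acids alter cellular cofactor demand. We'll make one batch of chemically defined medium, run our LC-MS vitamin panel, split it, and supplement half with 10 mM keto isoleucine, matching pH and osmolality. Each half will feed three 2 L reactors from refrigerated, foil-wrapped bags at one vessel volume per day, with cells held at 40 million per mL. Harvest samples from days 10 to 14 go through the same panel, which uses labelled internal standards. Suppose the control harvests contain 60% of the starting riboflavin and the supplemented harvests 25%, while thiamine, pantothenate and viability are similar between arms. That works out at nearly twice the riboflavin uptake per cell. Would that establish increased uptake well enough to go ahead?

The arithmetic holds, since 75% disappearing against 40% is about 1.9 times as much at equal cell density and perfusion rate. Calling that uptake, however, treats riboflavin as we would glucose, whose loss without cells is usually negligible. We need that to hold in both media.

An analytical artefact is unlikely, because labelled standards should correct ion suppression by the supplement. Splitting one batch and matching pH and osmolality removes most formulation differences. Similar thiamine and pantothenate argue against a dilution error, and similar viability argues against unequal release from dying cells. None of those comparisons excludes chemistry specific to riboflavin.

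Riboflavin absorbs visible light, and excited flavins can oxidatively decarboxylate alpha-keto acids, with a risk of the flavin itself being modified or degraded. We have added 10 mM of such a partner to a vitamin typically present at around micromolar levels. Stability in ordinary medium therefore tells us little about the supplemented half. Cold, foil-wrapped bags should protect the feed, but the medium then spends a day on average in a warm reactor, and we have not specified shielding for the vessels, lines or harvest. Our only starting measurement also precedes supplementation. Chemical loss could thus appear as uptake in all three reactors while sparing thiamine and pantothenate. We don't know that it happens, but it would produce the same pattern.

So no, I am confident that this result alone would not justify the year's funding. We should first run both media without cells through the same bag storage, reactor temperature, gassing, lighting, residence time and harvest handling, measuring riboflavin at the inlet and in the harvest. If both lose little, increased cellular removal becomes the reasonable reading and we can go ahead. If the supplemented medium loses appreciably more, we should hold the funding until the difference survives a pilot with that loss prevented.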